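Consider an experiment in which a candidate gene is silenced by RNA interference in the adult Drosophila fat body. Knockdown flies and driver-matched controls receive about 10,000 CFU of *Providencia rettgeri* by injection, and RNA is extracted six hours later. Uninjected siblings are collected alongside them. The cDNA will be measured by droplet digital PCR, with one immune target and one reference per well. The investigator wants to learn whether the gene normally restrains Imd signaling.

Assign the immune channel to *Attacin D* (*AttD*). In this infection it depends on Imd alone and can rise beyond the level in infected controls. The customary Diptericins can miss the loss of a negative regulator entirely. They may already be fully induced, although that explanation is unproven. More precise counting cannot recover a difference that is absent from the RNA.

Divide *AttD* copies by reference copies for every sample, including uninjected ones. Then divide each ratio by the mean ratio for infected controls. Values reproducibly above one in infected knockdowns indicate overactivation.

*Defensin* is a poor substitute because it also receives Toll input during this infection, which can conceal a repressor of transcription driven by Relish alone. Such dependence shifts with the stimulus. Before changing challenges, find a target whose induction vanishes in *Relish* mutants and survives in *spätzle* mutants.

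The evidence is narrow, and laboratories differ in their findings. Verify that your target rises above controls in infected *pirk* mutants, which lack a known inhibitor, and confirm any knockdown phenotype by rescue.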